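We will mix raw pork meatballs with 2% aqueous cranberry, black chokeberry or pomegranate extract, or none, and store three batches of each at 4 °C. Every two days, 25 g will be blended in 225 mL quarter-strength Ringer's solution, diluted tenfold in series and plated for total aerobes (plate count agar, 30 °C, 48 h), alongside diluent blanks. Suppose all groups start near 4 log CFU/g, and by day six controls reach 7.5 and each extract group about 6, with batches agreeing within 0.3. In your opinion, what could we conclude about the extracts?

I start with what a plate count responds to: cells or clumps that survive blending and form colonies at 30 °C. A gap of 1.5 log means about thirty times fewer of them. Could I get that gap if the extracts did nothing in the meat?

My first thought is that extract might carry over and inhibit growth on the agar. But 2% in the meat becomes 0.2% in the homogenate, and at 6 log CFU/g I would be counting around the ten-thousandfold dilution, which holds roughly 0.0002% extract before the agar dilutes it further. That is implausibly little to suppress 97% of colonies. The day-zero plates also receive about a hundred times more extract, yet match the controls.

Could tannins clump the cells, or acids injure them so that they recover poorly? Either could trim the count, but it would have to hide about 29 of every 30 colonies despite blending, dilution and a nonselective medium. With meat protein binding tannins and buffering acid, I find that unlikely. Inactive extracts should leave every group near 7.5, and the observed gap is five times the spread among batches.

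I would conclude that each extract, at 2%, slows the growth of total aerobes in raw pork meatballs at 4 °C, leaving counts about 1.5 log below controls on day six. The bacteria still multiply about a hundredfold, compared with about three thousandfold untreated. I could not rank the three extracts or say whether acidity or polyphenols are responsible, but the inhibition itself is well supported.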